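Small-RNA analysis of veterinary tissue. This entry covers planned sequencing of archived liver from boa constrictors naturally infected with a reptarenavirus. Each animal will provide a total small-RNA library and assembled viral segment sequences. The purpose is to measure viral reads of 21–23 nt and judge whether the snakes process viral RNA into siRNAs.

1. Map to host and complete viral segments with soft-clipping, including up to three clipped bases in read length, so added bases stay visible.

2. Mark reads starting at a terminus with a non-templated 5′ G, checking whether your assembly includes it. With LCMV Armstrong, terminal reads peak at 20 nt in mouse spleen and at 21 nt in RISC purified from stem cells, potentially inflating siRNA counts. This is not established in snakes, so check for it.

3. Assess 22-nt phasing per strand, across segments and within the terminal 100 nt. Look for steps inward, since any terminal pile shares a register.

4. Compare each animal's counts, peaks and phasing with and without marked reads. This measures their influence without identifying their source. In LCMV, they might come from degraded mRNA ends or from genome and antigenome ends, which gain a G. The 20-nt form arises without Dicer, but longer ones could include siRNAs. The steps are the same whichever explanation holds, and filtering remains unproven.

5. Provide both counts when a conclusion shifts, and the ordinary count when none does.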